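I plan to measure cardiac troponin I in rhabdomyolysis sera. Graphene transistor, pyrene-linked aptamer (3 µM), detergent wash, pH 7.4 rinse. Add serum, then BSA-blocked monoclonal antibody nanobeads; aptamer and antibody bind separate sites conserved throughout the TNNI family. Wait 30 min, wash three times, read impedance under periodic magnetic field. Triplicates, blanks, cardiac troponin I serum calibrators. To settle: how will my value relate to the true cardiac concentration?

The troponin I in these sera has two sources. The heart releases TNNI3, while damaged skeletal muscle releases TNNI1 and TNNI2. Because both binding sites are conserved across the family, the aptamer will capture all three and the antibody beads will complete a sandwich on each. Washing will retain these specific complexes, and the impedance readout cannot distinguish them.

Skeletal troponin need only match the cardiac concentration to roughly double your result. In rhabdomyolysis it can plausibly reach tens to hundreds of ng/ml or more, while cardiac troponin is often below roughly 0.1 ng/ml. Your blanks and cardiac calibrators will look fine because they lack this skeletal load.

Some cardiac troponin could be missed through proteolysis, masking in complexes or competition for aptamer sites. The first two losses are unlikely to offset such an excess, and competition simply substitutes a skeletal molecule that also gives signal.

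Your value will therefore overestimate cardiac troponin I, potentially by orders of magnitude, and may saturate the sensor even without cardiac injury. It approximates total troponin I, and no fixed correction will recover the cardiac share. Replace at least one binder, preferably the capture aptamer and ideally both, with a cardiac-specific one, then verify with skeletal troponin spikes and a clinical cardiac assay.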